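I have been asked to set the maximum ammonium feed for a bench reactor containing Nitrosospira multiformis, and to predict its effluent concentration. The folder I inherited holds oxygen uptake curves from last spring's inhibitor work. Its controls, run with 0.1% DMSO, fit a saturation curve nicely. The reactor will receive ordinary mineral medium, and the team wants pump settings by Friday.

A quick calculation could understate the reactor's capacity. DMSO at 0.1% can pull whole-cell apparent Km and Vmax down by around 10% to a third without slowing growth, and this species seems more susceptible than Nitrosomonas europaea. In v = Vmax × S/(Km + S), shrinking both constants barely changes rates at low substrate but lowers the plateau, which is what limits my feed. A good fit would not warn me.

I therefore need solvent-free constants first. Labs disagree about the effect, so I must measure it here instead of applying a correction factor. I will divide four independent washed cultures between plain medium and 0.1% DMSO, then run paired curves to saturation at the reactor's pH and temperature.

After fitting each curve, I will take log DMSO-to-plain ratios for each constant and exponentiate mean ± 3.18 × SD/2. The inherited controls are usable only if both 95% intervals sit inside our design tolerance. Any settings based on them before then will be marked provisional, with capacity probably underestimated.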